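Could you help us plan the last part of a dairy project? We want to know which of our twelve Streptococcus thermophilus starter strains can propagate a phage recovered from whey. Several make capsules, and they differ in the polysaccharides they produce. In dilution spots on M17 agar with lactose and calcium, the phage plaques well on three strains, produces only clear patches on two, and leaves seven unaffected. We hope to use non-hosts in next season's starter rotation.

The usual course is to accept all nine plaque-free strains as non-hosts, but lawns cannot exclude multiplication in liquid. Normal growth curves cannot either. This problem occurs in Acinetobacter baumannii. Whether it affects your starters is uncertain, and some bacteria look more susceptible on agar, so check directly.

1. Choose the strain with the clearest plaques as your indicator. Do all counting on it, since the nine test strains cannot display progeny as plaques.
2. Inoculate each test strain 1:100 into your usual calcium-supplemented broth, in triplicate, with about 10^4 PFU/ml. Use your normal incubation conditions.
3. Include a known host, phage in sterile broth, and each strain without phage.
4. Culture for three days, transferring 1:100 daily. Filter and titre samples before both transfers and at the finish.
5. Compare with carryover, which is at most the starting titre divided by 100^k after k transfers, or about 1 PFU/ml here.

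Exclude strains that sustain detectable phage well above carryover with clean controls. Repeat late or isolated positives from the original stock, as they may reflect mutants. Shortlist strains that lose the phage while the known host amplifies it.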